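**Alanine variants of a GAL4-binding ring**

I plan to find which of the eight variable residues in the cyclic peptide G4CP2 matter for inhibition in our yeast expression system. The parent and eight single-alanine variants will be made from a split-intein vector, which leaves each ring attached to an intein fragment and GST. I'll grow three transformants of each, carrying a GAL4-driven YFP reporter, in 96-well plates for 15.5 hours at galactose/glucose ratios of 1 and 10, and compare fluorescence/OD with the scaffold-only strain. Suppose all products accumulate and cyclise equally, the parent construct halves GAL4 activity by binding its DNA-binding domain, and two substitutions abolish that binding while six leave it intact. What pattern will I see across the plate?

The reporter makes YFP in proportion to GAL4 activity, and dividing by OD corrects for the amount of yeast. A ring that binds and inhibits GAL4 therefore lowers fluorescence/OD. Replacing a side chain needed for binding relieves that inhibition, whereas replacing a dispensable one leaves the signal low. Because all your products accumulate and cyclise equally, differences between variants can be assigned to the substitutions.

Could the attached intein fragment and GST distort the pattern? Their bulk might help a bound ring obstruct GAL4, so a free peptide need not be equally potent. However, the parent and all eight variants carry the same attachment, and the scaffold-only strain accounts for anything it does by itself. It cannot inhibit through a ring that no longer binds. Your question concerns residues that matter in this expression system, so the attachment does not change the answer.

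The plate should show two levels. With the scaffold-only strain set to 100% at each sugar ratio, the parent and the six variants that retain binding will sit at roughly 50%. The two variants that lose binding will return to roughly 100%, about twice the parent's signal. The three transformants of each construct should cluster around the appropriate level, with ordinary clone-to-clone scatter.

Absolute fluorescence should generally be higher at a galactose/glucose ratio of 10 than at 1, because induction is stronger and glucose repression weaker. The same constructs should fall into the same groups at both ratios, although the separation will be easiest to see where the signal is well above background.

The two bright variants identify the positions whose side chains are needed for inhibition, and the six dim variants identify positions that individually tolerate alanine.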